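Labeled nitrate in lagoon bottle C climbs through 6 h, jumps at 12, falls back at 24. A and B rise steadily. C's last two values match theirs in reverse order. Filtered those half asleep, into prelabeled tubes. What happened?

Most likely I swapped C's 12 and 24 h tubes. If I grabbed the 24 h tube at 12 h, the 12 h tube would have been the one left at the end. Contamination or nitrate consumption would hardly reproduce both of A and B's values in reverse.

I can check in this order:

- I'll compare the tube labels with the run sheet and raw output, since a loading or transcription swap would look identical. Rerunning both tubes would expose a loading error.
- I'll look for handwritten times, rack positions or volume notes that show which tube was filled first.
- I'll measure something independent in the leftover filtrate, such as ammonium, provided it changes steadily in A and B. If that is also reversed in C, the swap is well supported.

If the evidence confirms it, I'll reassign the times, keep the original values and record why. Otherwise, I'll flag both points as a suspected swap, compare all three bottles over 0 to 6 h, and use A and B for the full day. Reporting the mean with and without the reordered C will show whether it matters. This doesn't call for repeating the incubation.

Next time I'll bag the tubes by time point, put out only the current set, and write the clock time on each as I fill it.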